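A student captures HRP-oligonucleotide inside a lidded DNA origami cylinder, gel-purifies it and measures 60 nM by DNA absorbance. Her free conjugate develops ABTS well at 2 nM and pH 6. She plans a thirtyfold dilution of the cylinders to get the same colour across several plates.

What would that quick dilution get wrong? It equates cylinders with free enzymes, although some may be empty and enclosure may change turnover.

Can she predict the error's direction? She cannot, because results are mixed and unexplained. Open tubes at pH 5 can be fivefold slower with oPD and worse with TMB, whereas well-loaded cages can turn over ABTS roughly tenfold faster at pH 7.5.

What should she do? She should measure initial rates for both preparations in her own buffer with ABTS, calculate r as cylinder rate per mole over conjugate rate per mole, and use 2/r nM.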